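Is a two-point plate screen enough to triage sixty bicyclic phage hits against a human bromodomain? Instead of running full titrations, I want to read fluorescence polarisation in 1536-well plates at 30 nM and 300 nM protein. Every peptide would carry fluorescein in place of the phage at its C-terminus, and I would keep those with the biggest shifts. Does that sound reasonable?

A small shift wouldn't tell you that the peptide binds poorly. Fluorescein on the phage-fused C-terminus can make a bicycle look a hundred or more times weaker than it does with an N-terminal dye, enough to fail at both your concentrations. How widespread this is remains open, as the evidence is a lone binder of E. coli PBP3.

Triage the peptides unlabelled. If you have an established tracer, run competition polarisation, first confirming that a known binder displaces it dose-dependently. Use surface plasmon resonance (SPR) if you lack a tracer or if hits might bind elsewhere. Also try SPR if the best values bunch together, since competition with about 10 nM protein cannot rank low nanomolar binders.

When you need a tracer from a winner, make both terminal labels and compare them in one assay.

If you do run the dye-first screen, check the apparent failures unlabelled before discarding them. Drop those that remain weak by SPR, and keep and relabel those that bind tightly.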